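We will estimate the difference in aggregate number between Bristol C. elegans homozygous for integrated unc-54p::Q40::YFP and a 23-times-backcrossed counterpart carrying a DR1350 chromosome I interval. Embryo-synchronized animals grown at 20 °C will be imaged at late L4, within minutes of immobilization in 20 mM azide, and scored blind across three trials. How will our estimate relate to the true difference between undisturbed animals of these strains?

The quantity sought is the difference in visible Q40::YFP aggregates between two strains at late L4, so the estimate will be biased only if the procedure creates, removes or hides foci unequally between them.

Azide is the first candidate. It inhibits respiration and lowers ATP, which can impair chaperones and promote protein condensation. To distort the comparison, however, it would have to generate countable foci within minutes, and more in one strain than the other. Bright polyglutamine inclusions are stable structures that accumulate over hours to days, so brief immobilization should add or remove very few.

Developmental timing matters because Q40 aggregates accumulate through the larval stages, and a lag of several hours in one strain could shift its count. Here the embryos are synchronized without starvation, the temperature is shared, and imaging takes place at a morphologically recognizable stage. Extensive backcrossing also removes most unlinked wild variation, leaving little reason to expect a substantial mismatch.

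The DR1350 interval might also increase unc-54 promoter activity. Aggregation depends strongly on concentration, so even a modest increase could matter, although nothing given suggests one. More importantly, any aggregates produced that way would be present in undisturbed animals too. Higher expression would explain the strain difference without biasing its measurement. Transgene RNA and total protein levels would be needed only to attribute the difference to altered protein homeostasis.

The estimate should therefore closely match the true difference between undisturbed late-L4 animals at 20 °C, in both direction and approximate size, within ordinary sampling and counting error. It describes the effect of the introgressed interval on visible aggregate number and leaves the mechanism open.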